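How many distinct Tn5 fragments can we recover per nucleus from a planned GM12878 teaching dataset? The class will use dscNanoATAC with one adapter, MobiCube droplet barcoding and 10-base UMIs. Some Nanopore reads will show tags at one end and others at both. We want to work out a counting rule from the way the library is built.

Most people would first discard reads whose UMIs coincide, reasoning that independent random tags should almost never agree. Here, however, about 80% of dual-barcode reads have coinciding UMIs. Since dual-barcode reads make up about 60% of retained reads, that rule loses 0.8 × 0.6 = 0.48, or roughly half.

Tn5 sets a fragment's boundaries before PCR attaches any UMI, so its identity follows from its cell and position. Retain coinciding-UMI reads whose inserts align once, pool them with the other valid reads, and count each combination of cell barcode and mapping coordinates once.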